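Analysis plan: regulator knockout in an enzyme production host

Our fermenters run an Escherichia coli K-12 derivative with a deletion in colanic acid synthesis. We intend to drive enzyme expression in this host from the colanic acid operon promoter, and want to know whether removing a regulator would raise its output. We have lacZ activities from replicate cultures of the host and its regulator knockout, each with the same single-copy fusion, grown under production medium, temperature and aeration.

We will compare the two strains directly. A shared polysaccharide deletion can mislead when it is a handling convenience and the conclusion concerns bacteria that make matrix. Here the deletion strain is the production organism, so any interaction with the regulator belongs to the effect we want, and no matrix-intact pair is needed.

We will calculate the knockout-minus-host difference in mean log activity, then exponentiate it and its 95% confidence limits. We will report this ratio with the absolute difference, as applying to this host under production conditions.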